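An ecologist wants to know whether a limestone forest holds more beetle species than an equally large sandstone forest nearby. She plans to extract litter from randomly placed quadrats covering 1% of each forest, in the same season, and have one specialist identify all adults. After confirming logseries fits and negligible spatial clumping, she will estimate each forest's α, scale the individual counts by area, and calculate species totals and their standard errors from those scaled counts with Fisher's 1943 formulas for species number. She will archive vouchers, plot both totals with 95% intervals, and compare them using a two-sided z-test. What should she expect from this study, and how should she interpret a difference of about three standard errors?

The fieldwork should give a fair comparison of litter beetles. Random quadrats, a shared season and one specialist remove the obvious biases, and negligible clumping justifies scaling individual counts by area. A good logseries fit cannot guarantee that the rarest species follow the same curve, but it makes the extrapolation a reasonable working model.

The greater risk lies in the standard errors. Multiplying counts by 100 supplies no additional observations. Fisher's variance for species number approaches α times the natural logarithm of 2 in large samples, so it barely changes whether 1% or all of the forest is examined. It describes variation among repeated collections of the stated size. Applied to scaled counts, it omits the uncertainty of projecting from a small sample to species that were never caught.

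For illustration, 3,000 beetles with α equal to 30 would yield about 138 species and a projected total near 276. Fisher's formula gives a standard error of about 4.6 for either number. Yet half the projected species are unseen, and each extra species in the sample moves the total by more than two. Propagating that alone raises the error to about 10. Allowing for chance variation in how many rare species the forest actually holds brings it nearer 18. The exact factor depends on her counts, but intervals two to four times too narrow are plausible, and similarly rich forests could often appear significantly different.

She should keep the sampling and replace the error calculation. For each forest, she can simulate whole logseries communities from the fitted values, sample 1%, refit α and extrapolate, then use the errors against each simulated true total to build the intervals and test. A gap of three original standard errors may shrink to roughly one, so it should be treated as inconclusive unless it survives that recalculation. Even then, it would distinguish these two forests without establishing rock type as the cause.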